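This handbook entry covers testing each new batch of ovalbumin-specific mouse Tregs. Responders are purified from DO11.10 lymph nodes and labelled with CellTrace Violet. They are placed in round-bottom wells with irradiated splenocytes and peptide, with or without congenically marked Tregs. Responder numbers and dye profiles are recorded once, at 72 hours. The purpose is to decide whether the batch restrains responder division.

A single early reading can mislead when it comes from a draining node in a living mouse, because divided responders emigrate and Tregs appear to delay their departure. Here the response takes place in wells. No cell can leave, so the standard endpoint comparison is appropriate.

1. Resuspend and collect each replicate well completely, then add counting beads, so that counts represent the whole culture.
2. Gate on live responders and exclude Tregs and splenocytes, because unlabelled cells resemble highly divided ones.
3. Set generation zero from wells without peptide, since these show the brightness of undivided cells.
4. Confirm that stimulated responders alone give several resolved peaks, because suppression cannot be judged against a failed control.
5. Calculate the expansion index as ΣNᵢ/Σ(Nᵢ/2ⁱ), where Nᵢ is the count in generation i. This allows for the doubling at each division.
6. Report percent suppression as 100 × (1 − index with Tregs/index without Tregs), so that each batch is compared with its own control. A reproducibly lower index with similar viability indicates restrained division.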